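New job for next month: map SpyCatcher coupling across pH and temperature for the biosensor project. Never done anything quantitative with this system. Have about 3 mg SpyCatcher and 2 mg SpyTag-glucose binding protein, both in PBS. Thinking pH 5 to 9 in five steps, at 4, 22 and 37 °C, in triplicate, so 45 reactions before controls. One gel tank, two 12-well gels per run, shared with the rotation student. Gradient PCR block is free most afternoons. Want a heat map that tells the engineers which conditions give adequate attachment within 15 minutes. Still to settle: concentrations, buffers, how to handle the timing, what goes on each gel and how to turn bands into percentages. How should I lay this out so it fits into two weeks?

I'd run one complete replicate of all 15 conditions per afternoon, which fills two gels, so book the tank for those days. Use days 1 to 3 for buffers and a pilot, days 4 to 7 for the three replicates, and the rest for analysis and repeats. Ask the engineers now what counts as adequate.

- Start with 2 µM SpyTag protein and 4 µM SpyCatcher in 30 µL, which uses well under a milligram of each. Pilot 1, 5, 15 and 60 minutes at pH 7 and 22 °C. If coupling finishes early, as it will with SpyCatcher003, move towards the device's concentrations and use a fluorescent stain if needed.
- Use one mixed buffer, such as 25 mM each of acetate, MES, HEPES and CHES with 150 mM NaCl, adjusted at each working temperature. Keep the PBS stocks below a tenth of the volume and check the pH of a mock mix.
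- Run the temperatures together, using ice water held at 4 °C and the block's gradient or a water bath for the others. Equilibrate for five minutes, then start and stop each strip with a multichannel, a minute apart.
- Have the gels ready, stop with reducing SDS buffer, heat immediately at 95 °C for five minutes and load straight away. Coupling can resume in stored sample buffer, making poor conditions look adequate. If samples must wait, a 20-fold excess of free SpyTag peptide over SpyCatcher in the stop mix and freezing at -80 °C may help, but check in the pilot that stored and fresh aliquots of an incomplete reaction agree and a stored zero stays clean.
- Give each gel a ladder, seven or eight reactions, tagged protein alone, a zero with the partners boiled separately in stop mix and then combined, and an overnight reaction. Load about 0.5 µg of tagged protein on 4 to 20% gels and stain with Coomassie.
- Divide each background-subtracted band by its molecular weight, then calculate conjugate over conjugate plus free tagged protein. Check linearity with a dilution series in the pilot.

Plot the means with standard deviations and outline cells where all three replicates pass. Spend spare days on borderline cells, and check for precipitation at pH 5, which can masquerade as slow coupling.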